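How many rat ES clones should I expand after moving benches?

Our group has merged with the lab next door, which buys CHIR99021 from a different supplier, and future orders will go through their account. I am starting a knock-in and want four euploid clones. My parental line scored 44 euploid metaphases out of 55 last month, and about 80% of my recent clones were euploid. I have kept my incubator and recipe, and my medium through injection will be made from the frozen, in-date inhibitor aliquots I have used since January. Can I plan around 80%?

Yes, you can. An earlier euploidy rate becomes unreliable when cells go into CHIR99021 from an untested source. Even at comparable stated purity, that can double aneuploidy or worse in around three passages, with no obvious change in growth or death. However, your whole project will run on the same aliquots that produced your recent karyotypes. The other supplier's compound never reaches your cells, so there is nothing to qualify for this experiment.

Proceed in the ordinary way.

1. Thaw the parental stock that you karyotyped, and target it in your established medium. Keep the passage number close to that of your recent work so that the old rate remains relevant.
2. Use 0.8 as the expected euploid fraction. Your parental count, 44 divided by 55, agrees with your clone history.
3. Divide the number of clones you need by that fraction. Four divided by 0.8 gives five correctly targeted clones, but that only delivers four on average.
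4. Allow for chance. If clones are independent and each has an 80% chance of passing, five give about a 74% chance of at least four successes, six give about 90%, and seven give about 97%. Seven is a sensible choice, or eight if you want room for error in the rate itself.
5. Divide that number by your expected targeting efficiency to estimate how many colonies to pick, and add some spares. Freeze each confirmed clone early.
6. Karyotype the candidates before injection and apply your normal acceptance threshold, since individual clones can acquire abnormalities in any medium. Write the inhibitor supplier and lot on each report.

The shared ordering account will matter only when a later project actually uses the other product. For this knock-in, a side-by-side supplier test would cost time without changing any decision, so start when your cells are ready.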